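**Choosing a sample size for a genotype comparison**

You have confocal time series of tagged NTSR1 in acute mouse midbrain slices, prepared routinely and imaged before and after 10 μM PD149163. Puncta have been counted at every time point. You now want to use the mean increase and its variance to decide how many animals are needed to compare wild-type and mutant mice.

Check how the slices were recovered before calculating power. Peptide released during slicing probably internalizes NTSR1 ahead of the baseline, even in healthy tissue. Your effect size may therefore be too small, and a genotype difference in peptide release could masquerade as a difference in agonist response. Subtracting the baseline cannot restore lost surface receptors.

Collect new pilot data as follows.

1. Add 1 μM SR48692, a reversible antagonist, during recovery (30 minutes at 33 °C) and throughout room-temperature holding. Treat both genotypes alike.
2. Withdraw it only when a slice goes into carbogenated ACSF at 31–34 °C for its baseline stack.
3. Apply 10 μM PD149163, which works despite residual antagonist, and image every 15 minutes for an hour.
4. Subtract each slice's starting count, average within each animal, and calculate power from those values.

Confirm that counts stay level or dip in untreated slices and in slices left in antagonist. No established correction factor can rescue the old data. To learn how much pretreatment helps, also give agonist to slices recovered without it.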